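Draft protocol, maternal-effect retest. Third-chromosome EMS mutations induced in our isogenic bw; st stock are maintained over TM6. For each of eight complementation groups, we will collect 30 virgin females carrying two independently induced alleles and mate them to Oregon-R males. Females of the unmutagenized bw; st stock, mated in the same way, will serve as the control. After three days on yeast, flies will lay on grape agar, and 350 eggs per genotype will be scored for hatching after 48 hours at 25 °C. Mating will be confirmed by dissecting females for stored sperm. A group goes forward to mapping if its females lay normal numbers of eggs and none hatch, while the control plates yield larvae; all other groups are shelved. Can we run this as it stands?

The main danger in a retest is attributing sterility to the wrong lesion. EMS chromosomes carry additional mutations, but pairing independently induced alleles leaves these heterozygous. A false result would generally require both chromosomes to have been hit in the same second gene, which is unlikely. A recessive defect already on the parental chromosome would be shared by both alleles, but it would also be homozygous in the isogenic bw; st control and would show there.

Unmated females lay eggs that never hatch, and the sperm dissection addresses that. Oregon-R fathers supply a wild-type allele to every embryo, so ordinary recessive zygotic lethality cannot explain failure. Stored sperm does not prove fertilisation, but a maternal defect in fertilisation would still be a real, mappable phenotype meeting the stated criterion. Hatching normally takes about a day at 25 °C, so development would have to run at half speed for viable embryos to be missed.

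The control requirement looks loose, since an isogenic stock may hatch poorly. Yet even if background hatching were only 10%, about 35 larvae would be expected from 350 eggs, and the chance of none would be negligible. It would have to fall to around 1% before a chance zero became a realistic concern. Eggs from one mother are not fully independent, but 30 females laying normally make it unlikely that a few poor mothers would determine the result.

The opposite error is shelving a useful group. Zero hatching in 350 puts the 95% upper limit near 0.9%, so leaky combinations and those rescued paternally will usually be dropped. That follows from choosing fully penetrant maternal effects, which are the easiest to map. One misidentified balancer female could contribute about a dozen eggs and spoil a zero, but TM6 carries a dominant marker, and nothing stated suggests that routine sorting will fail. Accidental prior mating with a sibling would not make a strictly maternal defect disappear.

The design supports the decision it is meant to make, with high confidence. Run it as it stands.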